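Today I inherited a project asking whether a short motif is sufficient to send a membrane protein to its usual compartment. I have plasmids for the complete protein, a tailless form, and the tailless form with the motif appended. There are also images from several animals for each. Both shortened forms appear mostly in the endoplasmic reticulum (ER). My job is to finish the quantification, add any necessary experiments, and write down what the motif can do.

Data like these usually arise when someone takes a predicted helix boundary as the place to cut. Everything beyond it goes, including nearby lysines or arginines that help hold the helix's cytoplasmic end in position. The resulting protein may be retained even with a functional motif. More images would not resolve that ambiguity, and the complete protein restores too much at once to explain it.

First, I will map the cut against the native basic residues. If they survive, I should pursue other folding or export problems.

Second, if they were lost, I will restore the first one to each shortened plasmid. Comparing bare, motif-only, residue-only and combined forms matters more than anything else here. Escape confined to the combined form would suggest that export needs both. A matching construct with an uncharged residue will test whether extra length is enough.

Third, I will return any amphipathic helix or lipid anchor in separate constructs. Throughout, I will use a small tag on the far terminus, since a fluorescent protein at the junction might stabilize it and hide the defect.

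Fourth, I will calculate destination signal divided by whole-cell signal, both corrected for background, and take a mean for each animal. I need full-length, untargeted and ER-resident references. Beating the ER reference supports escape, while a targeting claim requires beating the untargeted one.

Fifth, provided this is a glycoprotein, I will look for endoglycosidase H resistance beside a fully deglycosylated PNGase F sample. My ratio cannot separate ER from adjacent plasma membrane.

Finally, I will repeat everything, references included, without the endogenous protein. Delivery could fall substantially.

I should not assume rescue, because this reasoning rests on one receptor, where recovery was incomplete and charge was not separated from spacing. My interim report will say that sufficiency is undetermined and that a lost basic residue could explain the retention.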